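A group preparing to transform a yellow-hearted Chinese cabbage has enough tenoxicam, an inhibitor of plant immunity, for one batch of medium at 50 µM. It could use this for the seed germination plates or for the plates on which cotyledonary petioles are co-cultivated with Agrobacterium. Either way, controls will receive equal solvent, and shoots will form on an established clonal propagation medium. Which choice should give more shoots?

Solvent effects might seem to threaten the comparison, but the matched controls account for them. What separates the options is whether the tissue is prepared for a disturbance or treated in the midst of it. An inhibitor need not be most useful while its target response is strongest, because preventing that response may require earlier exposure.

Co-cultivation looks the more direct choice, since drug and bacteria are present together. Yet the petioles would enter it fully able to react, and the group would spend its whole supply without reducing the loss of shoots.

The germination plates are the better choice. Reasoning only suggests this, but experience with Chinese cabbage, though limited, supports it. Seedlings raised on 50 µM tenoxicam give explants with about 40% more shoots after infection, probably because their defences are already damped. Exposure during co-cultivation or shoot induction gives no improvement, so all later media should omit it.

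The propagation medium needs checking as well, because infection depresses regeneration and moves the NAA optimum higher. The group should divide inoculated explants among its usual NAA concentration and several greater ones, at one cytokinin level, and select the best after 25–30 days.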